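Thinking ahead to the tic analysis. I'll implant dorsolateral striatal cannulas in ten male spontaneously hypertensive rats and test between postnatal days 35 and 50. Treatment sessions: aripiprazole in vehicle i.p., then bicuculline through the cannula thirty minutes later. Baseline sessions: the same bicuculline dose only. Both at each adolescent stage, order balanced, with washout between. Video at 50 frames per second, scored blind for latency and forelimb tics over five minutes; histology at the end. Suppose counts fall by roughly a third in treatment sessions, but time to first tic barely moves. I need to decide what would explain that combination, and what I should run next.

Latency and count need not move together. Time to first tic largely reflects how quickly bicuculline spreads and blocks enough GABA-A receptors to create a disinhibited focus. The later rate also depends on how often cortical input triggers that focus and how readily the circuit responds. Aripiprazole, a D2 partial agonist, could reduce that responsiveness without appreciably delaying the initial blockade. Since onset barely shifts, the lower count also cannot be explained by tics starting later in the scoring window.

The sessions do differ by an intraperitoneal injection and its vehicle as well as by the drug. To explain the result, these would have to suppress a third of the tics half an hour later. Both conditions already involve handling for the intracranial infusion, a small volume of ordinary vehicle is unlikely to suppress such strongly driven movements, and stress is more often associated with worsening tics. A modest contribution is possible, but the whole effect is unlikely unless the formulation contains enough solvent to be sedating or irritating.

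General motor suppression by aripiprazole is another possibility, and its size depends on the unstated dose. Reduced movement could mean less cortical drive and fewer tics. That would still be a drug effect, although a less selective one, and the existing videos should reveal marked immobility.

The likeliest explanation is therefore that aripiprazole reduces tic frequency once the focus is established, while leaving its onset largely unchanged. The next experiment should be a counterbalanced dose–response study with the same thirty-minute interval and a matched vehicle injection as the zero dose. It should follow tics through the whole episode and measure locomotion and catalepsy. The expected result is vehicle counts near the present baseline and a dose-related fall with little change in latency. Suppression at doses that spare ordinary movement would support a selective anti-tic action.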